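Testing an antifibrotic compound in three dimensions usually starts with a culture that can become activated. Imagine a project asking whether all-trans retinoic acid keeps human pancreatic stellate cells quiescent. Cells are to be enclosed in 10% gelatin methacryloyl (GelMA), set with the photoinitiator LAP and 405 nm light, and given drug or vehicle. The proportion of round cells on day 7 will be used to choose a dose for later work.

This assay needs vehicle controls that can grow and spread. At gel-setting doses, LAP combined with 405 nm light blocks proliferation and kills human pancreatic stellate cells. Dead and arrested cells look round, so every well can appear quiescent before the drug has done anything. Pretreat all groups with the antioxidant N-acetylcysteine (NAC).

1. Make a 1 M stock in water (163 mg/mL), neutralized to pH 7 with sodium hydroxide.
2. Dilute it to 5 mM in medium and leave it on the cells for two hours at 37 °C.
3. Give three washes of phosphate-buffered saline, then lift and spin down the cells.
4. Take them up at one million per mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP.
5. Illuminate without delay at 5.5 mW/cm² for 120 seconds, delivering 660 mJ/cm².
6. Culture in ordinary medium with drug or vehicle.
7. Apply a live/dead stain to parallel gels on days 1 and 7. Score shape in living cells only, and report their number.

Pretreated cells survive better and form branching networks within the week, although some still die. Confirm that the vehicle controls spread, then choose a dose that keeps living cells round and lowers an activation marker, such as alpha smooth muscle actin, without adding death.

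A student might ask, "What actually hurts the cells, and would we do anything differently if that explanation were wrong?"

Radicals generated during curing are the leading suspect, but longer-lasting products of illuminated LAP could be responsible. The damage requires both LAP and light, and it occurs even with no gel present. The advice rests on NAC improving survival in these cells, which holds under either explanation. Pretreat every group, including the vehicle controls.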